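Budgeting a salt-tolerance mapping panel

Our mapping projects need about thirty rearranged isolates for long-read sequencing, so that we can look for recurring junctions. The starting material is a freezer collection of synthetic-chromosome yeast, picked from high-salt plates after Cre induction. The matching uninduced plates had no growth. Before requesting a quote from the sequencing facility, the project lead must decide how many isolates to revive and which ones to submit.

1. Do not order thirty genomes from untested stocks. Blank controls say nothing about unrearranged survivors within an induced culture, where escaping Cre is an advantage. More than half the order could be wasted, though that expectation has little evidence behind it and needs checking locally.
2. Genotype a random pilot set. Use PCR across loxPsym sites, which catches inversions, and call the positive fraction p. Sequence several negatives, checking split reads and coverage, and call their rearranged fraction q.
3. Calculate f = p + (1 − p)q, because the budget depends on it. Revive about 30/f isolates if sequencing without prescreening, or 30/p if submitting only PCR positives. Record the counts and add a margin, since small pilots are imprecise.
4. If the cost is too high, reselect with a cassette that Cre flips from Ura+ to Leu+, using salt plates without leucine. Demanding both traits strongly enriches for rearrangements. Measure f afresh, since the cassette records only Cre activity.
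5. Reserve funds for backcrosses and reconstruction in the parent, because a recurring junction does not prove causation.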